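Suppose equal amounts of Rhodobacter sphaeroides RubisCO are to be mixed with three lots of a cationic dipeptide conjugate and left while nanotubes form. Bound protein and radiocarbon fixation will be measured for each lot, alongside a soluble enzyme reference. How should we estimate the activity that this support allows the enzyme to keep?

A fixation rate reflects everything the enzyme met during loading. Write retained specific activity as R = S × P, where S is the fraction spared by the finished support and P the fraction spared by the starting solution. Some such conjugates inhibit bacterial RubisCO while fresh and unassembled, yet their isolated nanotubes have little apparent effect. Co-assembly then makes P small and lot-dependent, so R understates S. Estimating S requires P near one, which means removing that solution beforehand. Therefore assemble without enzyme, pellet, resuspend in fresh buffer, and add RubisCO last.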